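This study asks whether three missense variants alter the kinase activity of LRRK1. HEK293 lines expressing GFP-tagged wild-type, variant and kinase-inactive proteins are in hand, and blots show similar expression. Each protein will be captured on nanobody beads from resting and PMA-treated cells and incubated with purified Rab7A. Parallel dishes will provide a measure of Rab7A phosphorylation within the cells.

All cells destined for bead assays will be lysed in 0.3% CHAPS, and no wash will contain Triton X-100. The customary 1% Triton yields normal amounts of LRRK1 with low activity, which could push wild type toward background and obscure a weakened variant. CHAPS, like the costlier 1% digitonin, keeps activity nearer the recombinant level.

Because this effect has had little replication, a pilot will compare matched wild-type dishes lysed in CHAPS and Triton, with recombinant LRRK1 as the benchmark. Good recovery alone will not qualify a preparation. If activity falls far below the benchmark, we will review the detergent before interpreting any variant.

The primary outcome will be (phospho-Ser72 Rab7A / total Rab7A) / LRRK1 signal. Kinase-inactive protein will define background, and PMA should stimulate wild type roughly sevenfold. Each variant will be compared with wild type under the same treatment.

Dishes for cellular phospho-Rab7A blots will be lysed in Triton, which extracts about twice as much Rab7A. Raw lysate signals will never be compared across detergents.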